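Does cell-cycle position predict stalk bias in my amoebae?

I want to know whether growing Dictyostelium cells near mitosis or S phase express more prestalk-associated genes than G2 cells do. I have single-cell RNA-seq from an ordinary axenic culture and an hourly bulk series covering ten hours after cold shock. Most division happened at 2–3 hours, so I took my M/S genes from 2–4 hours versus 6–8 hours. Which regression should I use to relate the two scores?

**Best answer**

Rebuild the M/S list before fitting anything, because your slope could come out with the wrong sign. Your early window contains the G2 growth peak at about 3 hours. Your baseline overlaps the M/S transcript peak, which precedes the second division at around 8 hours. Your "M/S" cells may thus be growing G2 cells. An abundance of ribosomal protein genes in the list is a warning.

Instead, retain genes that peak at 5–7 hours and are significantly higher then than at 3 hours. Drop 0–2 hours from the comparison, since the first wave, however sharp, poorly reproduces the usual M/S program.

Those times are provisional and the classifier has not been benchmarked. Adjust them by testing your single-cell cytokinesis and translation cluster markers against the genes peaking each hour (hypergeometric test, with genes measured in both datasets as background). A PCNA reporter would provide independent confirmation.

Then remove genes common to both scores and regress prestalk score on M/S score. Describe high scorers as probably including late G2, which matters for any claim about fate.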